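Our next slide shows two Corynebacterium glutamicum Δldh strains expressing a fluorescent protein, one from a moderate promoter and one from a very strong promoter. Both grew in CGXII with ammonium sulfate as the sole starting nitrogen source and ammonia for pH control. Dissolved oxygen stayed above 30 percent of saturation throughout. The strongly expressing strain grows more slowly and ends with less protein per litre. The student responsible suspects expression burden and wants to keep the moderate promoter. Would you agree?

You may remember that a poorly growing Δldh strain sometimes deserves a second chance. That happens under oxygen limitation, when its parent pours out lactate and receives ammonia in return, while the mutant receives much less. In medium without urea, adding some can close the growth gap, although we do not know exactly why.

But look at the oxygen trace. These cultures were aerobic throughout, and they carry the same deletion. We have no lactate-fermenting parent drawing extra nitrogen from the pump. What differs is expression strength, so burden is the sensible reading, and there is no reason to delay for a urea experiment.

Proceed as you normally would. Take each growth rate from the slope of log biomass against time during exponential growth. Compare protein titre, protein formed per gram of glucose consumed, and protein per litre per hour across replicates. An empty-vector control will show how much growth the expression costs. If the moderate promoter leads on those production measures, keep it, just as the student proposed.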